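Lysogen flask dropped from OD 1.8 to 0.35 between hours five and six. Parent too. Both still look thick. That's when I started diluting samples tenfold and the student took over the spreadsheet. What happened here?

Most likely the tenfold dilution wasn't multiplied back in the spreadsheet. A reading of 0.35 on a tenfold dilution means an OD of 3.5, which fits two flasks that still look thick. Real lysis on that scale would clear them noticeably, and prophage induction wouldn't explain the parent dropping at the same moment.

Ask the student whether the entries from hour six onward are raw readings, and look at the formula in those cells. If you still have the cultures, read a fresh tenfold dilution of each against a medium blank. A reading of around 0.35 or somewhat higher confirms it, whereas a true OD of 0.35 would give about 0.035. Only in that unlikely case would I look for stringy debris and spot filtered supernatant on a parent lawn to test for contaminating phage.

The corrected rise from 1.8 to 3.5 may look steep for so late in growth. That is probably because 1.8 was read undiluted, above the linear range of most spectrophotometers, and underestimates the real density. Flag any undiluted readings above about 0.8 and leave them out of growth rate fits.

You shouldn't need to repeat the experiment unless those points matter. Give the sheet separate columns for raw reading, dilution factor and calculated OD, and next time start diluting at about 0.5.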